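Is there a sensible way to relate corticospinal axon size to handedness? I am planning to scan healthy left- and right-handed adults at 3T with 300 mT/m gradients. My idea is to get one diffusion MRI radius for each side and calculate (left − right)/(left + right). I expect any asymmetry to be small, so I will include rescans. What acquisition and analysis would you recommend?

Get two radii per side, one from the spherical mean and one from the spherical variance. A single-cylinder model requires them to be equal, but in healthy adults' corticospinal tracts the first is typically about 10% higher. Some segments show almost no gap, and the along-tract profiles agree poorly. Since either estimate repeats within about 5%, your rescans would look reassuring regardless.

For acquisition, use 120 directions at b = 6 ms/µm² and 240 at b = 30, with Δ/δ = 30/15 ms. Include lower shells so that you can fit intracellular parallel diffusivity, D∥, using b ≤ 6.

Fit sixth-order spherical harmonics, modelling the noise as Rician. Divide both tracts into matching, coherent segments with high signal-to-noise ratio, and average the zeroth-order (mean) and second-order (variance) coefficient norms in each. Skip crossings, where the variance collapses, and voxelwise comparisons, where noise can manufacture differences.

For each order, let Q be the norm at b = 6 divided by that at b = 30. For the variance only, multiply Q by (1 − 0.05/D∥)/(1 − 0.25/D∥). Then D⊥ = ln(Q/√5)/24. With this timing and D₀ = 2.5 µm²/ms, the radius in micrometres is approximately (6429 D⊥)^(1/4).

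Now comes the essential part. Before looking at handedness, compare the estimates within each hemisphere using paired tests and Lin's concordance. If they disagree, simulate pure cylinders with your protocol and noise, and see whether your code recovers their radius. Also sweep D∥ from 2.0 to 2.6 µm²/ms in the real data. Failed recovery or a closed gap means the acquisition or fitting needs work. Otherwise, suspect the model.

You may be advised that variance filters out glia. It does filter out simulated somas, but simulated astrocytes and oligodendrocytes bias both radii upward.

With a lasting gap, calculate your index twice and report both as asymmetries in effective MR radius, offering no cellular explanation.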